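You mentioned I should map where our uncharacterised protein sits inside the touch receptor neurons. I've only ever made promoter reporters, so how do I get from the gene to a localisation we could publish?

I'd tag the endogenous gene with mEYFP or monomeric GFP (check for A206K) by CRISPR, since native expression avoids the mislocalisation that multicopy arrays can cause. mNeonGreen can form its own foci in some neuronal cell bodies, even at single copy.

1. Check isoforms and predicted targeting signals. Choose a shared terminus clear of signal peptides or lipidation motifs, and add a short flexible linker.
2. Inject Cas9 ribonucleoprotein with a repair template, using a guide cutting within about 10 bases of the insertion. A PCR donor with 35 base homology arms usually works.
3. Sequence the insertion, keep two independent lines and outcross them.
4. Test function against any null phenotype, including gentle touch if affected.
5. Cross in a red cytoplasmic marker driven by the mec-4 or mec-17 promoter.
6. Take confocal stacks of ALM and PLM at 60x or 100x, imaging roughly 20 staged animals over three days, with untagged controls.
7. Quantify soma and process signals, and confirm the compartment with a marker, such as RAB-3 for synaptic vesicles. Before trusting puncta, check that they persist with another fluorophore (avoid mCherry, which also aggregates) and are absent with the tag alone at matched expression.

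If neighbouring tissues obscure the neurons, knock in GFP11 and express GFP1-10 only in touch cells. Tandem GFP11 copies also help with dim proteins. For a quick preview, put the coding sequence and tag behind a touch neuron promoter and inject at 1 to 5 ng/µl, treating the pattern as provisional until the knock-in agrees.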